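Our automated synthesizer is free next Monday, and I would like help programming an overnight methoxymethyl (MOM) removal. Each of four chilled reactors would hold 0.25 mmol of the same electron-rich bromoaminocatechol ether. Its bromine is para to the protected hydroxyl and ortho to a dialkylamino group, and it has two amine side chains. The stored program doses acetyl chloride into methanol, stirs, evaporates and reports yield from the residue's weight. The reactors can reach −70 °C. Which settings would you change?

Change the reagent to acetyl bromide. Acetyl chloride in methanol makes HCl, and with this substrate methanolic HCl replaces part of the bromine with hydrogen and part with chlorine. The balance would count all three compounds as product. A later proton NMR spectrum could also mislead you, since the chloride and bromide have the same aromatic splitting.

Confirm that the dosing lines tolerate acetyl bromide, then program each reactor as follows.

1. Dissolve the substrate in methanol, taking 2.5 mL as a starting volume, and cool to −60 °C.
2. Dose 1.0 mmol of acetyl bromide, which is 4 equivalents or about 74 µL. Add it slowly, because generating HBr releases heat.
3. Stir cold for 30 minutes and at room temperature for 12 hours.
4. Evaporate under vacuum.

Expect this compound to be about 95% pure or better, though a trace of debrominated material remains possible. It forms a trihydrobromide, so switch off the automatic yield report and calculate yields once elemental analysis has established the salt composition.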